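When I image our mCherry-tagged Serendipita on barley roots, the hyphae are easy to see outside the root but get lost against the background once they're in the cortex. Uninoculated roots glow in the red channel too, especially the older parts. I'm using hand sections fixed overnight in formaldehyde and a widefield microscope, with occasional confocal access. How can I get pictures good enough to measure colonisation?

I'd stain the fungus with wheat germ agglutinin (WGA) conjugated to Alexa Fluor 488 and measure that instead of mCherry. Overnight formaldehyde weakens mCherry and adds to the root's own fluorescence, while widefield adds out-of-focus haze. WGA binds chitin and is usually bright enough to overcome the background on your microscope.

Fix 1 cm root pieces overnight in 3:1 ethanol and acetic acid. Clear them in 10% KOH at 90°C for about 5 to 10 minutes, going more gently with young roots, then wash in PBS until the pH is neutral. Stain with 10 µg/mL WGA in PBS with 0.02% Tween 20, using three brief vacuum pulses, and leave them for an hour or overnight at 4°C in the dark. Rinse, mount in 50% glycerol and use the GFP filter. Your existing fixed material is worth trying too.

Test a few heavily colonised and uninoculated roots of the same age first. If only surface hyphae stain, clear for longer or split the roots lengthwise. If old tissue still glows, try WGA with Alexa Fluor 647, provided you have a far-red filter.

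Clearing destroys mCherry, and WGA stains other fungi too, so keep some roots back if you need to confirm identity. Image these fresh, or after 30 to 60 minutes in fresh 2 to 4% formaldehyde in PBS. On the confocal, excite at 561 nm and collect around 590 to 630 nm, using uninoculated roots as the reference for spectral unmixing if available.

For measurement, score the presence of internal hyphae at about 100 evenly spaced intersections per plant, with the slides coded and the plant as your replicate. Sample at fixed distances from the tip, because Serendipita colonises older tissue much more heavily. Focus through each point to exclude surface growth, and use confocal time to check those calls. If imaging remains ambiguous, qPCR of fungal relative to barley DNA gives an independent measure, although it includes any surface hyphae left after washing.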